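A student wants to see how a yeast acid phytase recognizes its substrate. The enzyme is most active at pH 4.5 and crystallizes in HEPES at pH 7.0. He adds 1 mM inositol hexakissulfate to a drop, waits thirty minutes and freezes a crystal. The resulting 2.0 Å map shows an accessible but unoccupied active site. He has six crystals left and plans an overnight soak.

Why might extra time achieve nothing?

Binding may be too weak. A charged mimic's potency can fall roughly a hundredfold across 2.5 pH units.

Should he simply switch to pH 4.5?

No, because optimal catalysis does not locate optimal inhibition. Enzymes may differ, so he should compare IC50 values at fixed substrate from pH 7.0 to well below 4.5.

How should he treat the remaining crystals?

He should both soak and cryoprotect them at the most inhibitory pH they endure, in fresh, concentrated buffer with inhibitor approaching its solubility limit.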